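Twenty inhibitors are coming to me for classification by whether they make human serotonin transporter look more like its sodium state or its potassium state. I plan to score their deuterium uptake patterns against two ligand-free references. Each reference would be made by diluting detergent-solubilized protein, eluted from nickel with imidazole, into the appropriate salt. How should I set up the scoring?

I should build both references from protein dialyzed into its own buffer. Imidazole-containing samples show added exchange in potassium but little in sodium, so dilution could distort one reference and every score based on it.

Inhibitor-bound states might be sensitive too. I can compare diluted and dialyzed protein for each, in triplicate at two times. Where they agree within error, dilution will do for that inhibitor, and where they disagree, I'll use dialyzed protein. Either way, I will score only peptides that still separate the two references after dialysis.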